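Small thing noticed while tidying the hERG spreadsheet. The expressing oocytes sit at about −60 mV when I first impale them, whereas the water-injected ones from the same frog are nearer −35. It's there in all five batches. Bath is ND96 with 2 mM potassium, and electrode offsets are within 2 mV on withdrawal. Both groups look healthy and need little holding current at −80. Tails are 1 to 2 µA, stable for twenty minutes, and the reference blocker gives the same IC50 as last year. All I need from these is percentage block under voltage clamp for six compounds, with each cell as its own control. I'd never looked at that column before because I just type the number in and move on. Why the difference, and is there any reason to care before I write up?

That's the expected effect of expressing hERG, and there's no reason to worry. Water-injected oocytes have little resting conductance, so small endogenous currents and the impalement leak set their potential. hERG adds a steady potassium conductance around −35 mV, which pulls the cell towards the potassium equilibrium potential, near −100 mV in your bath. It settles around −60 because the channels close as the cell hyperpolarises. That is also why both groups need little holding current at −80.

Under clamp you set the voltage, so the resting potential doesn't affect your percentage block. Go ahead and write up. In future batches, that column makes a handy early sign that an oocyte is expressing.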